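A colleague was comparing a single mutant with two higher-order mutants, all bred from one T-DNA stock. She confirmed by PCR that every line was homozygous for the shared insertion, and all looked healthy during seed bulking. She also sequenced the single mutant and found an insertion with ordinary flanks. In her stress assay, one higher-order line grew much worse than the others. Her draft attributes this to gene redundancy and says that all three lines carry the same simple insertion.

The draft's structural claim holds only for the single mutant. Her PCR shows that the insertion is present and the intact allele absent. A stock passing that test can still contain versions with and without a large adjacent rearrangement, and each cross can fix a different one. Bulking conditions may hide its effects.

She should obtain long reads from each line, using the assayed seed generation, and assemble each locus separately. She should then divide windowed depth by the genome-wide median across several hundred kilobases on both sides. In a diploid, about 1 is normal, 1.5 indicates a heterozygous duplication and 2 a homozygous one. Split reads give breakpoints and orientation.

If a variant appears, she should screen individuals from every line and the stock by breakpoint PCR, and test cosegregation with poor growth. Before claiming redundancy, she should also rebuild the weak genotype with an independent allele of the shared gene. Meanwhile, the unsequenced lines should be described as homozygous for the insertion, with flanking structure undetermined.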